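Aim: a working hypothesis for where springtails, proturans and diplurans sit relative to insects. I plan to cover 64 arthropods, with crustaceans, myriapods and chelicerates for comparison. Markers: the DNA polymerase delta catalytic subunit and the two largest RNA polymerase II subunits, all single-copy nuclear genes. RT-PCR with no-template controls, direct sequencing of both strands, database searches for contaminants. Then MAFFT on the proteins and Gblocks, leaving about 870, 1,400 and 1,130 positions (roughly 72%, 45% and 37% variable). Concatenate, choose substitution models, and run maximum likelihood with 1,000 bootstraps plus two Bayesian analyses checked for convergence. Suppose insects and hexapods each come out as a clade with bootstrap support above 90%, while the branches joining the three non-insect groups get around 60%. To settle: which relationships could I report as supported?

The three genes differ in variability, and concatenation assumes that they share one history. Could one gene be imposing its own tree on the others? The variable positions come to roughly 630, 630 and 420, so the fastest gene does not swamp the rest. Real conflict would need mistaken orthology, contamination, or incomplete lineage sorting across short internal branches. Single-copy genes make the first unlikely, and the controls and database searches guard against the second. Lineage sorting and ordinary sampling noise would mainly affect closely spaced splits, which may well describe the three non-insect groups, but those branches are already too weak to claim. Nothing here suggests that conflict has produced the two strong clades, so the combined tree is a reasonable basis for a working hypothesis.

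Report as supported the monophyly of insects and the monophyly of hexapods, each with bootstrap support above 90%. Springtails, proturans and diplurans therefore belong with insects in Hexapoda, to the exclusion of the sampled crustaceans, myriapods and chelicerates, while lying outside Insecta itself.

Report as unresolved the branching order among those three groups, including which is closest to insects. Support of around 60% neither establishes nor rules out Entognatha (all three together), Ellipura (springtails plus proturans), or a dipluran sister group to insects. Show the best tree with bootstrap values and posterior probabilities, and collapse the weak branches into a polytomy in the summary figure.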